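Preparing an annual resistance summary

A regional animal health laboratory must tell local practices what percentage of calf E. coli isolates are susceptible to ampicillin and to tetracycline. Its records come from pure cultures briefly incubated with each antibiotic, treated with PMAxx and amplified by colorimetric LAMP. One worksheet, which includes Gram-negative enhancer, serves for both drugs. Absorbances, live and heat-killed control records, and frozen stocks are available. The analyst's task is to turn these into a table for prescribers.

The essential first step is to validate the dye treatment for each antibiotic on drug-exposed strains of known susceptibility. Simply counting negative reactions assumes that dye enters only dead cells. After ampicillin, however, the enhancer can bring resistant E. coli down to the heat-killed signal, so the table could recommend an ineffective drug. Unexposed cells tolerate the enhancer, which is why ordinary controls give no warning. Removing it everywhere is also unsafe, because tetracycline-inhibited cells may then exclude dye and appear resistant.

Begin with a resistant and a susceptible strain for each drug, at approximately 10^7 CFU/mL. Hold them at 37°C for 30 minutes in a final 16 µg/mL ampicillin or 8 µg/mL tetracycline, alongside drug-free portions. From each, prepare an undyed aliquot, one with 25 µM PMAxx, and one with PMAxx and 1× enhancer. Ten minutes in darkness are followed by ten minutes of light on ice. Heat-killed and no-template controls accompany the set.

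After LAMP, convert the absorbances:

Signal-to-noise = (sample − blank)/(no-template control − blank)

The positive threshold is the no-template mean plus two standard deviations, in the same units. An acceptable treatment preserves a nearly live signal in the exposed resistant strain and renders the exposed susceptible strain negative. The likely choices are dye alone for ampicillin and dye with enhancer for tetracycline. Corroborate them by qPCR, where ΔCt = Ct with dye − Ct without dye should resemble the live value for resistant cells and be larger for susceptible cells.

Next, retest the stocks, including both exposed strains in every run. Failed controls, or ampicillin negatives obtained with unvalidated enhancer, make a result indeterminate and call for repetition and broth microdilution. Only then calculate the percentages, listing unresolved isolates separately.

This guidance has a narrow experimental basis and may vary with resistance mechanism. Some errors persist under matched conditions, so the table remains presumptive until the assay is checked locally against broth microdilution.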